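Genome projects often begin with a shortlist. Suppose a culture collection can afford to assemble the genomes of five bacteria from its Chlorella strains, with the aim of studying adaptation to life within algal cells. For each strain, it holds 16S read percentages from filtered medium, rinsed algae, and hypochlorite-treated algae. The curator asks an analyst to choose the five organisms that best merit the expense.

Ranking candidates by their persistence through bleach could discard the very organisms being sought. An intracellular bacterium may account for roughly a third of the rinsed profile yet less than a twentieth of the treated one. Its DNA may be vulnerable inside the host, or much of its population may be in an extracellular phase.

Build the shortlist in this order:

1. Identify associates by comparing rinsed algae with medium. Retain those depleted by bleach, entering both percentages and the status "closely associated, location unresolved."
2. Place their sequences phylogenetically, and prioritize members of obligately intracellular groups regardless of depletion.
3. Check 18S profiles for other eukaryotes that could harbor them.
4. Before committing funds, locate the leading candidates in many cells by specific fluorescence in situ hybridization, with antisense controls and orthogonal confocal sections. Select those seen inside.

Do not adjust the rankings for presumed DNA loss. That mechanism is unconfirmed, and the sparse evidence may not extend to Chlorella or milder washes. Depletion earns a candidate no credit either, since ordinary surface bacteria also show it.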